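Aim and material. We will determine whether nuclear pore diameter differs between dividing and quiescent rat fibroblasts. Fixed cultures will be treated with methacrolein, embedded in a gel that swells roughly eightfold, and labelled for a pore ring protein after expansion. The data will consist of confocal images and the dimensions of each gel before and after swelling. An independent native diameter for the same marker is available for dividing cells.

Eligible preparations. Anchoring time will be recorded for every coverslip and held equal between groups. Our starting condition is a separate 8-minute incubation in 0.1% (v/v) methacrolein at 37 °C, within the 7–10 minute optimum for centrioles. We will avoid a conventional long incubation because it restrains dense assemblies while the gel still swells. Centrioles come out roughly 15% smaller after 20 minutes, and after hours they expand only about fivefold in an eightfold gel. Gel dimensions alone would hide such an error.

Processing. The reagent will be removed on time and followed by three PBS washes of 5 minutes. Gels will set for 1 hour at 37 °C from 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and APS and TEMED at 0.15% each, in PBS. Denaturation will last 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Washing, expansion, staining and re-expansion will follow.

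Scale validation. In dividing cells, we will measure about 20 pores viewed along their axis and calculate local expansion as mean expanded diameter divided by reference diameter. We will compare this with the gel factor, defined as final gel width divided by initial width. We will also inspect staining continuity and check that two concentric markers keep their native diameter ratio.

Calibration. The recipe can give near-native pore dimensions, but the evidence on timing is sparse and concerns centrioles. We will therefore first run 3, 7, 10 and 20 minutes with our own fixative and acrylate batch, since insufficient anchoring can also reduce diameter. Any remaining mismatch will be addressed through denaturation. Agreement with the gel factor will decide the condition, even if another gives larger rings.

Primary outcome. Once validation passes, we will divide diameters by their own gel's factor and compare culture means between groups.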